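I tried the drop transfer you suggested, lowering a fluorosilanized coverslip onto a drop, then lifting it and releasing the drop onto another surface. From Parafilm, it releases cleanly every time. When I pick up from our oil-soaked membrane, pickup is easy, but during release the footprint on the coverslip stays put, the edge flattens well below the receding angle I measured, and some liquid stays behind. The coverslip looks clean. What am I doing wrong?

Your technique is probably fine, since it works from Parafilm. Most likely the drop is carrying oil from the membrane, which I should have flagged. Oil can cloak the drop and reach the coverslip. If it only partly wets the coating, it collects in a nearly invisible ridge that pins the edge. The footprint then stays put while the angle falls past your clean receding value, and the neck breaks, leaving liquid behind. Alternatively, surfactant or other material leaching from the membrane could be adsorbing under the drop and pinning it.

I'd try these in order:

1. Test the used spot with a fresh drop from Parafilm. Poor release confirms a deposit. Recovery after a water rinse suggests something water soluble, while needing toluene or heptane suggests silicone or hydrocarbon oil. Fluorinated oils need a fluorinated solvent. Ridge formation depends on the oil and coating, so check that your oil beads on a spare coverslip, and dye it to confirm transfer.
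2. Remove excess oil by draining the membrane upright for an hour or blotting it, then pick up promptly with a fresh coverslip each time. If the deposit was water soluble, wash the membrane before oiling it.
3. Retract slowly, around 10 µm/s, with pauses. If the edge creeps inward during a pause, viscous drag is contributing and slower release should help. A ridge can pin even at slow speeds.

Draining won't stop an oil that spreads over the drop. If liquid still stays behind, use a more wettable receiving surface or transfer with a low-retention pipette tip. Either way, expect some oil to travel with the drop.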